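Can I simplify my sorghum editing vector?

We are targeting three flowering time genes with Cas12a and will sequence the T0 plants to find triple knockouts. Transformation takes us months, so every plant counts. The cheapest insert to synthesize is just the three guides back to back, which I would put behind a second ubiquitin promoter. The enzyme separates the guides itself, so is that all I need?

I would pay for the longer insert. Keep that second Pol II promoter and place three complete hammerhead-crRNA-HDV units behind it. In rice, this pairing can make almost every plant biallelic at all targets, whereas a compact array often leaves most plants incomplete, even with its own promoter and ribozymes on the ends. Self-processing does not replace ribozymes around each guide. Other groups' results are mixed and sorghum may differ, so try both layouts with the same spacers, at least 30 lines each, and count the plants biallelic at all three genes.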